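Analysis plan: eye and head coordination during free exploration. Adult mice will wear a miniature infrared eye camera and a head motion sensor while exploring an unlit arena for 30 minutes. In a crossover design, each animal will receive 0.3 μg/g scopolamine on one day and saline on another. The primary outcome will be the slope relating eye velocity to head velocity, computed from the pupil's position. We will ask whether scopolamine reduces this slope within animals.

Paired slopes will be compared only between sessions with identical eye drops, so that the injection is the sole treatment difference. The default will be pilocarpine plus brimonidine 0.2%/timolol 0.5%, which keeps pupils trackable in darkness at this dose. Unconfirmed experience suggests that pilocarpine alone leaves them too dilated after scopolamine. A pilot will compare both preparations on separate days for pupil diameter and lost frames. Reduced alertness, temperature or saline-day slope will prompt dose adjustment and another pilot. Unless pilocarpine alone tracks well throughout, both crossover days will use the combination.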